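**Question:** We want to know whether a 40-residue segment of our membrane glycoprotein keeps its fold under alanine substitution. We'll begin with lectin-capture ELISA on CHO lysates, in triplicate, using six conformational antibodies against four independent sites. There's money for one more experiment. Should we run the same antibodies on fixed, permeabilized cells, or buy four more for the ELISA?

**Best answer:** A narrow panel is the obvious fear, but four independent sites already let you distinguish local epitope damage from a general loss.

All those probes, though, will see the same processed material. If processing changes or filters what is on display, they can all agree and still misrepresent the starting sample.

Four new antibodies would likewise see only solubilized, lectin-bound molecules. For reasons still unsettled, a segment can look nearly untouched that way while many of its mutants lose binding in cells. This isn't known to be common, but ten agreeing antibodies wouldn't exclude it.

Choose the cells, since retained binding in lysates needs confirmation on membrane-associated protein before it counts as tolerance. Run all 40 mutants by flow cytometry, with antibodies in the linear range. Among adequately expressed mutants, flag those with every antibody below 50% of wild type, using the same rule for the ELISA. Report reproducible disagreements as format-dependent, and check those mutants for surface delivery.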